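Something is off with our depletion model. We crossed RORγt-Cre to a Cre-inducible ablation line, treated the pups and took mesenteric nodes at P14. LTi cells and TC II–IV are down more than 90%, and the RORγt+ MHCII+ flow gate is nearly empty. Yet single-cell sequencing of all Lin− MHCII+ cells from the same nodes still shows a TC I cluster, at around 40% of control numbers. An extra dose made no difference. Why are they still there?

Most likely the survivors never switched on the ablation allele. TC I expresses the least RORγt of the four subsets. In P14 mesenteric nodes, up to about half fall outside an RORγt gate, and most of those also escape RORγt-Cre, probably because expression is too weak or brief. They still cluster as TC I by their overall transcriptome. That fits your 40% and explains why extra dosing did nothing.

Check the existing data first. Compare Rorc across survivors and control TC I, aggregating by animal where possible because dropout is severe. Confirm Aire and Ncam1 and recluster, since CCR7+ dendritic cells can express Aire and merge with TC I. Make sure the 40% reflects absolute numbers per node, too.

Then stain both groups without an RORγt gate, counting Lin− CXCR6− MHCII-high NCAM1+ cells, with intracellular Aire to support their identity. Sort the surface-defined population and test recombination by genomic PCR, using untreated Cre-positive LTi cells as the positive control. An unrecombined allele confirms escape. A recombined one points to poor effector expression or rapid replacement, which sampling a day or two after dosing should separate.

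If they are escaping, you need another driver. Aire-based ablation is an option, although it also hits TC III and thymic medullary epithelium. Meanwhile, describe TC I as partially depleted, and don't use this model to exclude a role for it.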